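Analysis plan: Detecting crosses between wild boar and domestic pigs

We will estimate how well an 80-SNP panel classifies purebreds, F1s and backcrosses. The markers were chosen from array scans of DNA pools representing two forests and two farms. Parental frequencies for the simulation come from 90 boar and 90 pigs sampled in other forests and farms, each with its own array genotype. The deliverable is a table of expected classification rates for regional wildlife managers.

Simulate directly from the observed parental frequencies, classify the simulated animals, and tabulate success by class with uncertainty intervals. When simulation frequencies come from pooled array signals, noise and possibly undetected rare alleles can exaggerate divergence, which justifies moving values off 0 and 1 and drawing the populations together. Here the pools served only to nominate markers. Every frequency entering the simulation is counted from individual genotypes, so no pooling adjustment is needed. Those animals also come from populations unused in marker choice, which already addresses selection bias.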